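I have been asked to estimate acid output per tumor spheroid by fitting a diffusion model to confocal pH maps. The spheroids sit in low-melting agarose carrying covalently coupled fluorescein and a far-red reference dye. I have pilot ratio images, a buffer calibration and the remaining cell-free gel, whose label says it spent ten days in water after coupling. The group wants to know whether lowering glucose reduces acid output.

Ordinarily I would trust the wash and start fitting, but ten days in water could leave something like half the fluorescein signal mobile. If the two dyes redistribute differently, my model will interpret their changing ratio as acid.

So I need clean material first. For each 150 mg of dry agarose in the cell-free stock, I will rinse with water, acetone and DMSO, then dissolve fully in 20 mL DMSO. I will add acetone until precipitation ends, collect the solid and leave it overnight in 200 mL acetone, in darkness. After water and acetone rinses, it gets two days to dry.

My acceptance test will be fluorescence recovery after photobleaching in recast gel, since clean washings miss slowly escaping dye. For both dyes, I will follow several bleached spots for 500 seconds, and one for two hours. Intensity regained divided by intensity lost should level off at zero, or I purify again.

Gels containing spheroids cannot take these solvents. If the untreated stock shows recovery, I will need new images before reporting acid output.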